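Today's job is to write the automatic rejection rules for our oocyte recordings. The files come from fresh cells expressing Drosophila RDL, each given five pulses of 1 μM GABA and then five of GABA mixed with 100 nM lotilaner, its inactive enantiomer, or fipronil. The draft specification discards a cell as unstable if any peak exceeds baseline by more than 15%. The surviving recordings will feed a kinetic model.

Before setting a ceiling, I need to know what a good recording looks like. The draft assumes that an antagonist can only lower current. However, lotilaner meeting unexposed RDL together with low GABA raises the first peak to around 130%, and inhibition to around 70% comes with the second pulse. Fipronil inhibits from the start. This rule would discard many sound lotilaner cells, keep those with the smallest overshoot, and make the model look like simple slow block.

So I will judge baseline stability from the five GABA-only pulses. For each drug pulse I will store 100 × test current / matching current in the fifth control pulse, at the peak and at the end. I will never average across pulses, and the model must permit values above 100%.

To catch delivery artifacts, I will flag sessions where the inactive enantiomer strays more than about 10% from control or fipronil fails to reduce the first response.

I also should not require an overshoot for acceptance. Its size varies and the evidence for it is limited, so I will plot our own first peaks before fixing any further limits.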